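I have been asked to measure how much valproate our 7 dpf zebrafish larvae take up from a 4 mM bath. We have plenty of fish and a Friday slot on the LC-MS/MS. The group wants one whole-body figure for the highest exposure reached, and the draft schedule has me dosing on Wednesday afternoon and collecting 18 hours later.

I must add early collections, at 5 min, 30 min, 1 h, 3 h and 8 h. These larvae have working livers and kidneys, so internal levels can fall even in a constant bath. I should expect roughly 1 : 3 : 1 at 5 min, 1 h and 18 h, with only 2–3% of the bath concentration at an hour and about 1% overnight. Thursday's sample could be my lowest. Evidence is limited and laboratories differ, so I will check the shape in our fish before naming a maximum.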